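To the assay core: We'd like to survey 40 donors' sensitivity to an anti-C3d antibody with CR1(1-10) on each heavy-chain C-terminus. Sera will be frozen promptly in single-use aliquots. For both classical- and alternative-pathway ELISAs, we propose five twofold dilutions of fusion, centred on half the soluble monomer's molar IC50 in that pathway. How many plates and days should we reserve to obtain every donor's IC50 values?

Repeated thawing is the common hazard in donor surveys, but your aliquots avoid it. The booking depends more on your narrow dose range, which is positioned by assuming that two connected units equal two loose ones. On closely grouped targets, attachment through one can make attachment through the other much easier, moving the whole response to lower doses.

Your CR1 units will meet such groups of C3b in the alternative-pathway wells. Your lowest dose is one-eighth of the monomer's IC50, about where the fusion's midpoint is likely to fall. Many curves would lack their lower half, and the most sensitive donors would need repeating.

Please plan around two different potencies. We expect about 6 to 12 times the monomer's in the alternative pathway, probably because of bivalent C3b binding, and about twice in the classical. Reserve one pilot day with pooled serum and both proteins. We'll centre the fusion near one-eighth of the monomer's IC50 for the former and one-half for the latter, extending each series to both plateaus. We can then count plates from the dilutions each pathway needs.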